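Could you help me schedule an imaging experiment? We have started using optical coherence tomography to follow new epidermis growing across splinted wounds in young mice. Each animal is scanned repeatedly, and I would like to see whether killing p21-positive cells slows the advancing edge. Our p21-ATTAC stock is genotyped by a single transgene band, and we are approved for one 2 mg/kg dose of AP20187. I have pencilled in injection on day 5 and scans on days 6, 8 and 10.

The usual plan is to take any carrier and wait for senescent cells to accumulate, but both choices favor a false negative, however good the scanner. One transgene copy probably provides too little caspase at your dose. Skin also holds p21 mRNA in reserve, producing protein at the cut edge within about 1.5–3 hours, and the cells' main contribution may be over by day 3.

1. Type your breeders by genomic qPCR. Subtract the reference gene's Ct from the transgene's Ct, then subtract the same difference for a known heterozygote to obtain ΔΔCt. A value of 2^(−ΔΔCt) near two indicates a homozygote.

2. Fill both the drug and vehicle arms with homozygotes. They make up a quarter of pups from two heterozygotes, half from a homozygote and a heterozygote, and all from two homozygotes.

3. Inject shortly before making the wounds. Add wild types given drug to detect off-target effects, and a separate day 3 cohort to test timing.

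4. Rebook the scanner for days 0, 1, 2 and 3. Measure epidermal tongue length, validate it against early sections, and take daily photographs to express area relative to day 0.

5. Collect wounds from extra mice at about 24 hours and stain for p21 protein. Your scans cannot identify these cells, and the mRNA is present even in intact skin. Count the dermis apart from the epidermis, where surviving keratinocytes could mask a loss. Credit any effect only to cells that were depleted.

6. Seek approval for an independent test with UC2288 at 10 mg/kg on days 0–2 versus days 3–5.

The copy-number advice rests on few animals from one line, and experience elsewhere is mixed, so check depletion in a pilot before buying scanner time. If heterozygotes show nothing and killing is unverified, repeat that regimen in homozygotes before altering anything else.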